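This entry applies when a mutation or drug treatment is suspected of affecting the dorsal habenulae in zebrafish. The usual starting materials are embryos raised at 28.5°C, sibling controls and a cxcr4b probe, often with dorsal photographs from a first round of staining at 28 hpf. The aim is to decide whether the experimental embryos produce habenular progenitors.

1. Fix at about 36 hpf for cxcr4b. Paired patches at 28 hpf are mostly pineal neurons and can remain when habenular progenitors are missing.
2. Counterstain for HuC/D and nuclei, and delimit the pineal in dorsal confocal sections. Score each habenula separately by position, because the two structures share these markers.
3. Require habenular signal in essentially all stage-matched controls. The timing is approximate, and young embryos can be negative.
4. Verify with brn3a at 48 hpf, excluding the tectum. This marks habenular neurons, so losing both signals supports an early defect.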